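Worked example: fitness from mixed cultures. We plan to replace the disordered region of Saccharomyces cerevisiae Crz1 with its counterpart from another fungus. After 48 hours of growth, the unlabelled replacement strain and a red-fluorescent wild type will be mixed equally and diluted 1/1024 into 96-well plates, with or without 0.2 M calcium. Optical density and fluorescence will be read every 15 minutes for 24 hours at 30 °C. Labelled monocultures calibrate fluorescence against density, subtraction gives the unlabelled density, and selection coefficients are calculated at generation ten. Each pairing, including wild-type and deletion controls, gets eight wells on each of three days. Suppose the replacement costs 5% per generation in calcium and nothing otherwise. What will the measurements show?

We expect the replacement to lose ground only in calcium. A 5% cost compounded over ten generations takes its ratio to wild type from 1 to 0.95^10, or about 0.60, so its share falls from 50% to roughly 37%.

Could so short and indirect an assay miss this and make the replacement look fully functional? Subtraction combines the errors in density and fluorescence, but those errors would have to conceal a shift of about 13 percentage points. The red strain's share rises to roughly 63%, giving a quarter more fluorescence at the same density. Calibrated readings typically vary by roughly a few percent, and we have 24 wells across three days, with the wild-type pairing revealing any marker cost or calibration offset. A cost of a few tenths of a percent might be lost, but 5% will be clear.

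The expectation holds. Without calcium, the mixture will stay near 50:50, with a selection coefficient near zero. In calcium, it will reach about 37:63, giving approximately −0.05 per generation relative to the wild-type control.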